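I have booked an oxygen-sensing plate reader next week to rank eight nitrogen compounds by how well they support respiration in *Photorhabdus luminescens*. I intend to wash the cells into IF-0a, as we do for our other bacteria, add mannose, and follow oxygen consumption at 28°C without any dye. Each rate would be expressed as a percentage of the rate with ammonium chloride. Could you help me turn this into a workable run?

What catches my eye is *Photorhabdus* sitting in IF-0a. That fluid is reported to inhibit its growth and respiration, so measuring oxygen directly will not escape the problem. Your denominator is also unsuitable, because the strains characterized so far do not use inorganic nitrogen.

Wash and assay the cells in ammonium-free M9 at pH 6.8. It contains 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂. Supply 20 mM D-mannose as carbon.

The inhibition is thinly documented, so spend your first wells comparing M9 with IF-0a. Use equal cell numbers, with mannose and 0.05% Casamino Acids in both. Slower oxygen uptake in IF-0a would point to the fluid. Find a suitable cell density for your sensor at the same time.

For the ranking, omit Casamino Acids and run each compound in triplicate. Use glutamine as the positive control, after confirming that it works, and subtract the rate with mannose but no nitrogen. Treat ammonium as one more test compound.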